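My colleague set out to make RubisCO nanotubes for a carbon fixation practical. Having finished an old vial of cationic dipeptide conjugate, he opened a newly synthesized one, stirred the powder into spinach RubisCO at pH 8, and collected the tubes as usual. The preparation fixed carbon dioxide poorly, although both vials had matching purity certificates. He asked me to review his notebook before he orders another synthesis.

The telling detail is that fresh powder went straight into the enzyme. Such conjugates can inhibit RubisCO as monomers while barely affecting it as nanotubes. Tubes can form during dry storage, so the old vial may have supplied less monomer. A purity certificate would miss that, and another synthesis could fail in the same way.

He should assemble 10–20 mM peptide in buffer alone, with brief sonication and three days at room temperature. Next comes the essential cleanup: spin at about 400,000 g for an hour at 4 °C and replace the monomer-containing supernatant with fresh buffer. Only then should he add RubisCO, starting at no more than 1 mg/mL with 0.8 mg/mL tubes. After 16–20 hours at 4 °C, he can pellet, resuspend, and assay. The enzyme binds finished surfaces, and active loading may rise roughly tenfold.

The mechanism of inhibition is unresolved, but he can test this diagnosis by assaying RubisCO alone and with equal concentrations of fresh peptide or isolated tubes.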